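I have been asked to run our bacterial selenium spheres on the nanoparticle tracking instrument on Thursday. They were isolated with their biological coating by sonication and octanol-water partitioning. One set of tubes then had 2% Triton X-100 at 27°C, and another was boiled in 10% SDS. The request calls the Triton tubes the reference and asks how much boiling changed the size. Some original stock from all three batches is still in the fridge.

My reference has to be that untreated stock, washed identically. Triton strips less of the lipid-rich cap than boiling SDS but can cause more clumping, and tracking counts each clump as one large particle. Nor can I assume SDS preserves size, since diameter may hold or climb as cap leaves, for unknown reasons.

I'll size all three conditions and look for clusters by electron microscopy. Separately, I'll assay particle-bound lipid, protein and carbohydrate per dry milligram, taking loss as 1 − treated/untreated. Findings differ between labs, so I must check the ranking here.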